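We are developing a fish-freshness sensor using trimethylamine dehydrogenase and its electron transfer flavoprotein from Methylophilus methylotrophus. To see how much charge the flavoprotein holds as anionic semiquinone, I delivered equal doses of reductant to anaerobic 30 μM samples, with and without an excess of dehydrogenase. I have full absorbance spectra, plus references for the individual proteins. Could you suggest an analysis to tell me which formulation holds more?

A semiquinone's spectrum depends on its surroundings. A docked protein can reduce the absorbance per radical while increasing the number of radicals, so individual references could rank your formulations backwards. With a semiquinone-minus-oxidized coefficient of 6 mM⁻¹ cm⁻¹, losing 0.05 absorbance over 1 cm conceals about 8 μM, roughly a quarter of your protein. Support for such masking is limited to one pair, so establish its size and direction here.

1. Add dithionite to the flavoprotein without oxygen, stopping when the semiquinone peak is highest.
2. Introduce dehydrogenase at your working ratio, with no extra reductant. Compare against the separate spectra, summed and adjusted for dilution.
3. Time any drop by stopped flow. Check that the dehydrogenase has not been reduced, and confirm radical survival by electron paramagnetic resonance (EPR).
4. Calibrate EPR double integrals with known spin concentrations under identical, nonsaturating conditions.
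5. Measure frozen endpoints of both formulations, along with resting proteins and a reduced dehydrogenase control, since its own cofactors can contribute.

Choose the formulation from the corrected EPR counts. Ordinary fitting remains suitable if mixed and summed spectra match in all relevant redox states.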